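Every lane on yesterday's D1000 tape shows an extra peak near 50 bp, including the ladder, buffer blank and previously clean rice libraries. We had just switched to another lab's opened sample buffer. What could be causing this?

The borrowed sample buffer is the likeliest cause. It goes into every lane, including the ladder and blank, so your rice libraries are very probably fine and don't need another cleanup. I'd consider these possibilities in order.

1. The buffer may be contaminated with short DNA, such as adapter or primer dimer. Replace it with an unopened vial, and tell the other lab.

2. It may be degraded or meant for another assay. The buffer contains the internal markers, so either problem can give unexpected peaks. Check the expiry and that the label says D1000, then confirm that the software assigned the 25 and 1,500 bp markers correctly.

3. Less likely, the tape or shared plasticware is at fault. Suspect this if fresh buffer gives the same peak, and switch to new tubes, tips and another tape lot.

The quickest test is to run a blank and one previously clean library with each buffer, borrowed and fresh, on the same tape. Let the reagents warm for 30 minutes, mix 3 µl of buffer with 1 µl of sample, vortex for a minute and spin down. If the peak follows the borrowed buffer, retire that vial. If it survives all the replacements, send the run files to Agilent support.

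Rerun any libraries you planned to pool from yesterday's numbers, since faulty markers can skew both size and concentration.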